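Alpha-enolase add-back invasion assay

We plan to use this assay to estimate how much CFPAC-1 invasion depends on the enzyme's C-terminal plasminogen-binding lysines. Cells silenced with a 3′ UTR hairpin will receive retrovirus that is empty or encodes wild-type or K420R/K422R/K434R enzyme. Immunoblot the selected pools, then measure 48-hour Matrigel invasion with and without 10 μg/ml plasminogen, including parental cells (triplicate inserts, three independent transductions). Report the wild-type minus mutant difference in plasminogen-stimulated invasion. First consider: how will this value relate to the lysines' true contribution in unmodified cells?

The difference should be a reasonable estimate of the lysines' contribution, provided both add-backs reach roughly parental levels and wild type restores the parental plasminogen response. Both pools share the hairpin, residual endogenous enzyme and selection, so those influences largely cancel.

A mutant that failed to accumulate or reach the surface would exaggerate the difference. However, the immunoblot will reveal poor accumulation, and replacing exposed lysines with arginines preserves charge, making misfolding or altered export unlikely. What the substitutions remove is the side chain that plasminogen's kringle domains prefer. Report the difference alongside the parental plasminogen increment, using the empty-vector pool to show how much response persists without add-back.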